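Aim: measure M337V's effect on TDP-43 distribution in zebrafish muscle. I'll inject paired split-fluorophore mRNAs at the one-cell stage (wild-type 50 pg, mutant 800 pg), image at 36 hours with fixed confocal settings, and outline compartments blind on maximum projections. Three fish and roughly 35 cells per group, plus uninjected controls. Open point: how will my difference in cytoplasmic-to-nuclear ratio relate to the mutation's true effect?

Imagine that you find a more cytoplasmic mutant, your controls look clean, and the conclusion proves wrong. Uninjected fish checked autofluorescence, while fixed settings and blinding kept the measurement consistent. None could see that the mutant received sixteen times more mRNA.

A ratio cancels brightness only if distribution is independent of dose. Excess TDP-43 can exceed nuclear retention capacity, stress cells and accumulate in the cytoplasm, where nearly irreversible complementation can trap it. Protein levels need not differ by the full sixteenfold, since even a few-fold excess could rival a point mutation's effect. Unless you have shown that these doses yield equal protein, this is a likely problem.

Imaging could compound it: settings suited to the wild type may saturate mutant nuclei, raising their cytoplasmic-to-nuclear ratio further. You can check that in the raw stacks.

Your difference will most likely overstate any cytoplasmic shift caused by M337V, and could appear even if the mutation does nothing. You cannot correct it by dividing by sixteen. Inject both constructs at matched doses, such as 50 and 200 pg, measure protein independently of complementation, and compare unsaturated images at overlapping expression levels.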